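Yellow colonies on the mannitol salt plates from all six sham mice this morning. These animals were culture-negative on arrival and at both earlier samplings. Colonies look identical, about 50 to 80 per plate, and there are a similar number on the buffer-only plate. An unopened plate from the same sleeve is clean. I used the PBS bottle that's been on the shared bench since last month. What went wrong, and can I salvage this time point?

The shared PBS is almost certainly contaminated, since the buffer-only plate matches the shams and the unopened plate is clean. Your mice are probably still negative.

To confirm, plate 100 µL of that PBS beside fresh sterile PBS, using new tips and spreaders. If both stay clean, suspect the original tubes or spreader. Identify a colony by MALDI or latex agglutination, as yellow doesn't prove S. aureus.

Resample all groups today with fresh buffer, and record the date change. Replating the old suspensions won't help. Counts from inoculated mice far above background are usable with a caveat, but low counts aren't, unless a strain marker distinguishes them.

Switch to single-use aliquots, and if that bottle ever touched the mice, culture the shams again next week.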